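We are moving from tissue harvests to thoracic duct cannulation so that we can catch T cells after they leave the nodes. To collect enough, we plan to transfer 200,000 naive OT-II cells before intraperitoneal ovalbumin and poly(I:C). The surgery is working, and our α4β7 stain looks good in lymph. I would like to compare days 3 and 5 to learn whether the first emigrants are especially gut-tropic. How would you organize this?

Your cannula collects cells primed in nodes, so any distortion there can travel downstream. Large OT-II transfers increase the mesenteric α4β7+ fraction on day 3, the opposite of what competition for dendritic cells suggests. By day 5, doses look alike. An early peak in lymph could thus be partly of your own making.

Alongside the cannulations, immunize mice carrying 5,000, 50,000 or 200,000 cells in exactly the same way, and take their mesenteric nodes on both days. Use nodes because the smallest transfer supplies very few circulating cells early on. For each day, compute the α4β7+ percentage at the high dose minus that at 5,000, with its confidence interval.

Do not substitute the drop between your two lymph collections for this difference, since that drop also includes real changes over time. Nor should you assume altered exit, as relative egress shows no detectable dependence on dose.

Keep the large transfer if lymph yields demand it, but show the low-dose node control and call the early phenotype dose-dependent. How much of the lymph peak it explains remains uncertain.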